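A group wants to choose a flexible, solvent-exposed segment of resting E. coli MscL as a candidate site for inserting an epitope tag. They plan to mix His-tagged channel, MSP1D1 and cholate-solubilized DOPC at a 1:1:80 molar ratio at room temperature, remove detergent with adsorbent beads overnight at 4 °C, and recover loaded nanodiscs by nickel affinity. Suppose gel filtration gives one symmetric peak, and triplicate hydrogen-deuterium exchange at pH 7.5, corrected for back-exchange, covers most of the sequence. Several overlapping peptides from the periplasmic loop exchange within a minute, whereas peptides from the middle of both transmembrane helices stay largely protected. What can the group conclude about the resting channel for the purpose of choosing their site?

The first thing to settle is whether the sample represents a resting channel. MscL needs substantial membrane tension to open, and DOPC discs supply neither an applied stretch nor the very thin bilayer that would favor opening. Protection in the middle of both helices fits a folded, embedded protein, although it does not itself prove the pore is shut.

The mixing ratio deserves a look. Far too little lipid could press the scaffold against the channel, while far too much would produce vesicles and mixed particles. Eighty lipids per scaffold is generous once a pentamer takes up space, but nickel capture removes empty discs if the scaffold is untagged, and one symmetric peak argues against serious heterogeneity. The cold overnight step is harmless to lipid fluidity, since DOPC stays fluid well below zero. Residual cholate could loosen the protein, but extensive loosening should also have shown in the helices.

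Then there is the labeling time. At pH 7.5, unprotected amides exchange in about a second or less, so by one minute the signal has plateaued for both disordered and weakly structured segments. Much shorter labeling might separate them, while much longer labeling would erode the contrast with the helices. The group therefore cannot call the loop fully disordered or rank its residues, but choosing a candidate requires neither. Overlapping peptides make misassignment unlikely, and the back-exchange correction argues against lost label masquerading as helix protection.

What exchange cannot tell them is whether a segment open to water will admit an antibody or tolerate extra residues. That matters here because the loop connects helices that move during gating.

I would conclude, with good confidence, that the periplasmic loop is solvent-accessible and dynamic relative to the membrane core in what is very probably the resting state. They should place the tag within the stretch shared by the fast-exchanging peptides. Tolerance of the insertion remains an expectation, so they should check that the tagged channel binds antibody and still protects channel-deficient cells from osmotic downshock.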